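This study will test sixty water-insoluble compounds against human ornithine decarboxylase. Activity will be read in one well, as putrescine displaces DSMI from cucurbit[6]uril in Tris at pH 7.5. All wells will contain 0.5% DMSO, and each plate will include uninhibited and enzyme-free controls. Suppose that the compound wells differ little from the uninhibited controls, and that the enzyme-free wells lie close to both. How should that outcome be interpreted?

That outcome will be classed as uninformative about both the compounds and the enzyme. DMSO dims this reporter directly, and 0.5% removes most of the gap between readings with and without product. Even complete inhibition could then be lost in noise. Normalising to vehicle cannot recover the gap.

Potency will instead be assessed with detection separated from the reaction. Stock (1 µL) and enzyme (99 µL, 178 ng/mL) will be preincubated for 15 minutes at 37 °C before 100 µL of 200 µM ornithine is added. Timed 2 µL samples will go into 198 µL of 0.66 µM cucurbit[6]uril and 4 µM DSMI, lowering DMSO to 0.005%. Plates will be read after more than 10 minutes in darkness.

Plate quality will be calculated from the two sets of controls as

Z = 1 − 3 × (sum of their standard deviations)/(absolute difference between their means).

One-well values will not be pooled with these data, because IC50 values can shift between formats. A compound will be called active or inactive only on a transfer plate with detectable product and Z above 0.5.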